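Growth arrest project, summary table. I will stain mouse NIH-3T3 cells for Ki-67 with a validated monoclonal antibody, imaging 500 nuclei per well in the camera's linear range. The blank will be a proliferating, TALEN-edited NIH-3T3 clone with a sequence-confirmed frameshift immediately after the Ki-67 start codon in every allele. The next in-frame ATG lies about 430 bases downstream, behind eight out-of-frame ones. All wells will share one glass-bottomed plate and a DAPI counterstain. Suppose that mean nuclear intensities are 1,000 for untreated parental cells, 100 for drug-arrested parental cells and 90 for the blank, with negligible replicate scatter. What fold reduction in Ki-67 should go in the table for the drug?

We have three fluorescence readings, and we want a ratio of protein amounts. Subtracting the blank gives 910 over 10, or 91-fold, while the raw readings give tenfold. Nearly everything therefore rests on what makes up the blank's 90 units. If only ten of them were real Ki-67 signal, the answer would become 920 over 20, or 46-fold.

The imaging gives us little to worry about. The camera is linear, the wells share a plate, and DAPI lets us find nuclei however dim their Ki-67 staining. Arrest could alter nuclear size and so shift mean intensity somewhat, but that is unlikely to rival a ninefold disagreement. Negligible scatter tells us that the 90 is reproducible, without telling us where it comes from.

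So does a frameshift in every allele guarantee no antigen? It disrupts the normal reading frame, but ribosomes that terminate early can reinitiate downstream, and a very early stop can escape nonsense-mediated decay. Eight intervening out-of-frame ATGs should make that inefficient, though they need not abolish it, and altered splicing could bypass the lesion. Starting 430 bases later removes only about 140 residues from a protein of roughly 3,000, leaving the repeat region that Ki-67 antibodies commonly recognise. A validated antibody would detect that product quite properly. Because the clone is proliferating, its gene should be active, and just a few percent of normal output would account for much of the blank.

We therefore cannot separate background from residual protein. Assuming comparable background across wells, its true value lies between zero and 90, which allows anything from tenfold to about 91-fold.

We should enter “at least about 10-fold”, with a footnote that the frameshift blank may retain Ki-67 and so cannot fix the true background. I am fairly confident of that lower bound. Residual protein is an unproven risk, but the 91-fold figure is too sensitive to it to report.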